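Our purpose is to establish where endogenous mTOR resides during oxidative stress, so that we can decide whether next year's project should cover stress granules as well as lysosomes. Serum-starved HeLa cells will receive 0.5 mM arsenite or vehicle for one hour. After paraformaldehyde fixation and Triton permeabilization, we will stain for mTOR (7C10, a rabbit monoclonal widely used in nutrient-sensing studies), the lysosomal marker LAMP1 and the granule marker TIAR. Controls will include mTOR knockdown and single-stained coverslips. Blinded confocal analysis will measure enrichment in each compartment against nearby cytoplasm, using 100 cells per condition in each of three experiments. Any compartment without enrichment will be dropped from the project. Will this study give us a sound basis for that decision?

Serum starvation could weaken the lysosomal signal, but recruitment of mTOR to lysosomes depends mainly on amino acids acting through the Rag GTPases. Ordinary serum-free medium still supplies these, so a lysosomal pool should remain visible. Granule formation is also unlikely to be limiting, since an hour of 0.5 mM arsenite induces it strongly in HeLa cells.

False enrichment could come from bleed-through, neighbouring lysosomes or weak antibody binding to a protein concentrated in granules. Single stains address the first, and LAMP1 identifies the second. Knockdown leaves some mTOR behind, but genuine signal should still fall substantially in arsenite-treated cells that retain granules. A positive result would therefore be reasonably secure.

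A negative result depends on 7C10 detecting mTOR equally well in both places. A monoclonal recognizes one epitope, and success at lysosomes does not establish that this epitope is exposed when mTOR has different partners inside a dense, crosslinked assembly of protein and RNA. Modest losses matter because the measurement is a ratio against cytoplasm. If granules held 1.4 times the surrounding concentration but were labelled with 70% of the efficiency, the measured ratio would be 0.98. Bright lysosomes would meanwhile suggest that the stain had worked. Knockdown tests the origin of visible signal and cannot reveal a hidden pool, while scoring 300 cells only makes the biased estimate more precise. The rule for dropping compartments would then turn a detection failure into a year's omission.

As designed, the study can justify keeping a compartment but cannot safely exclude stress granules. Masking is a plausible risk rather than a certainty, although it is clear that the present controls would miss it. Add one independent means of detection under the same conditions, preferably a fluorescent tag on endogenous mTOR imaged live, or otherwise a knockdown-validated antibody against a distant epitope. Drop granules only if both methods show no enrichment.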